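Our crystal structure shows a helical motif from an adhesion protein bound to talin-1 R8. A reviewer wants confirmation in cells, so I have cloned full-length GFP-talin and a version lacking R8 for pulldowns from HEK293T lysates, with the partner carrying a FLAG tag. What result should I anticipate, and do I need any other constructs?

Add a motif-deleted partner and short talin fragments, and be prepared for the R8 deletion to pull down more than wild-type. Full-length talin is largely autoinhibited, so its binding may start near background. R8 lies close to R9, which docks the head, and removing it might uncover other rod bundles that more than replace the lost site.

Evidence for this mechanism is thin, so check whether R8 and other rod fragments bind separately, and whether deleting the motif eliminates any gain. Those outcomes would indicate additional sites while leaving your structure standing.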